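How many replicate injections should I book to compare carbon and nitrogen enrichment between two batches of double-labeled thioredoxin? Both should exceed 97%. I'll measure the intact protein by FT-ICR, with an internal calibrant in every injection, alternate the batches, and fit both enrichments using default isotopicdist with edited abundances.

Drift is the usual worry, but your internal calibrant corrects each injection.

What replicates can't reveal is an error in a reference that they all share. When that reference is computed by software working outside its design conditions, it may be worse than the data, and averaging leaves its error intact.

All your injections would be judged against heavy patterns from a tool meant for natural abundance. You could get closely agreeing enrichments that are wrong, in an unpredictable direction.

Near complete labeling, isotopicdist can be over 15 ppm off for intact proteins, although that figure rests on little evidence. Its Fourier and reference settings are probably responsible. Separating carbon from nitrogen needs 1 ppm accuracy, so switch to the centroid calculator emass before booking. Check that its mean mass at your enrichment equals the sum of the abundance-weighted atomic masses. Then fit a few pilot injections with a 1 ppm tolerance, look for a compact minimum in the fitting error, and use their scatter to choose your replicate number.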